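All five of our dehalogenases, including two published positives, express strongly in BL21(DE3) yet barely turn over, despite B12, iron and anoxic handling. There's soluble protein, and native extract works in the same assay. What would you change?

I'd first coexpress the cobalamin uptake genes btuCEDFB and try a trc vector such as pTrcHisA in DH5α. With both positives failing and native extract working, your soluble protein probably lacks cofactors. E. coli imports little B12, and BL21(DE3) carries a defective btuB transporter gene, so supplementing the medium often isn't enough. DH5α can give substantially more activity even with native uptake alone, though this may not hold for every enzyme. Supply the genes from pBAD42-BtuCEDFB or high-copy pRSFDuet-BtuCEDFB. The latter is nominally T7-driven but can improve cobalamin loading in DH5α without T7 polymerase, possibly through background transcription.

Next most likely is incomplete iron-sulfur cluster assembly, since BL21(DE3) also has a defective suf operon. A ΔiscR or Suf-restored derivative with Btu coexpression helps and may beat DH5α, so include one if available. Third, strong expression can outrun folding and leave soluble aggregates. Induce gently, remove any Tat signal peptide, and try trigger factor or the cognate RdhT chaperone if aggregation persists.

Put one published positive under trc and compare hosts with Btu or its empty vector, ranking by activity per amount of cells. Start with 2 to 5 µM hydroxocobalamin and, for pBAD42, induce the transporter with 0.2% arabinose at an OD600 near 0.2. At 0.6 to 0.8, make the culture anoxic, add about 0.1 mM ferrous iron, 0.2 mM cysteine and IPTG (1 mM for trc, 0.1 mM for T7), and leave it overnight at 16 °C. Avoid glucose during arabinose induction because it represses the promoter. Wash the cells before anoxic lysis and include a Btu-only control, since free cobalamin can itself dehalogenate.

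The quickest check meanwhile is to purify and desalt some existing protein, then measure its cofactors. Expect about one cobalamin and eight irons per subunit. Extract the cobalamin for measurement, because the clusters obscure its spectrum. Low cobalamin with normal iron points to uptake, while low values for both can also reflect cluster assembly or folding. Elution in the gel filtration void indicates aggregation.

If activity stays low, try anaerobic reconstitution with DTT, hydroxocobalamin and eight to ten equivalents each of iron and sulfide, or move to Shimwellia blattae or Bacillus megaterium, which make their own corrinoids. If only the positives recover, the other three may need a different substrate or cobamide.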